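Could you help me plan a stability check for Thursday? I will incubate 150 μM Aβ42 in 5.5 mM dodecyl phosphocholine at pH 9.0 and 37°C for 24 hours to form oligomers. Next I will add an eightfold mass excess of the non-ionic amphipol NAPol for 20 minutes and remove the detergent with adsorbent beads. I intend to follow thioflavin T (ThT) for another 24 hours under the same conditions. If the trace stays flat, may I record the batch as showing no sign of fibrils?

Yes, you may. Low ThT is misleading when Aβ42 meets that much NAPol as a monomer, since fibrils then form with little fluorescence. Your peptide will already have formed oligomers in dodecyl phosphocholine before the polymer arrives. For that preparation, flat ThT at 24 hours agrees with electron microscopy, which shows no visible fibrils. The same is true of oligomers left in the detergent.

Here is how I would run it.

1. Carry out the transfer as you describe, keeping the order of addition and the polymer ratio.
2. Prepare a peptide-free blank with the same buffer, NAPol and dye.
3. Incubate additive-free Aβ42 alongside, with its own blank, to show that the assay responds to fibrils.
4. Read at the start and at intervals through 24 hours, subtracting the appropriate blank.

There is no need to add microscopy or pelleting to this routine check. If the positive control rises and your sample stays flat, record no sign of fibrils at 24 hours and go ahead with the batch.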